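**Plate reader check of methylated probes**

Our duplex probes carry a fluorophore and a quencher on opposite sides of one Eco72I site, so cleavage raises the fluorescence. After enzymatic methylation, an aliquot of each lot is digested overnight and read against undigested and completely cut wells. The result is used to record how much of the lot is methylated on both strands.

Counting all quenched probe as fully methylated can overstate quality, because hemimethylated probe is only partly cut.

1. Include unmethylated, fully methylated and both hemimethylated standards, since neither strand's methyl group protects completely.
2. Digest with 1.8 units per pmol for 16 hours at 37 °C, confirming complete unmethylated cleavage and fully methylated survival to validate the run.
3. Measure the hemimethylated fraction cut, h. Expect roughly half, but that gel estimate may not transfer to labeled probes.
4. For cut fraction C, report incomplete methylation between C and C/h, because fluorescence cannot identify which forms were cut.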